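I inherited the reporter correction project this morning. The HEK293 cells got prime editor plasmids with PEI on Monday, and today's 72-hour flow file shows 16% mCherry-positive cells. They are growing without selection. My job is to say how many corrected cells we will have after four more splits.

I should expect less than 16%, even if correction is harmless, because delivery probably sets the edited cells back. One missed doubling would leave about 9%. That is only arithmetic, so I'll remeasure every three days until stable. I'll also sort positives and negatives, rest them, and follow a 1:1 mixture for twelve days. A flat ratio beside a falling culture would implicate delivery. Then I'd switch to a gentler reagent or a selectable integrated editor, using CAG instead of CMV and confirming expression before faulting the guide.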